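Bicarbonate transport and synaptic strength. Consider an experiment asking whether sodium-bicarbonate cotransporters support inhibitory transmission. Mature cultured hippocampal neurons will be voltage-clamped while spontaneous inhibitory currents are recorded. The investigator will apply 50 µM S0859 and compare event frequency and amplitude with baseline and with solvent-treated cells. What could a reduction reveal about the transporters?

A reduction would not establish their involvement. Under these conditions, S0859 abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. The block is postsynaptic, as directly applied agonist also gives strongly suppressed responses. Whether the drug acts on the receptors or indirectly through pH or anion gradients is unknown. A solvent control cannot distinguish these possibilities.

For lower concentrations, immature neurons or slices, the block is not established and must be tested. The investigator stops spiking with 1 µM tetrodotoxin and records responses to focal 30 µM isoguvacine before and during the drug, matching the intended preparation, dose and duration. Falling responses make the drug unsuitable. Preserved responses permit attribution to the transporters only when an independent manipulation agrees.

Deletion of NBCe1 is one such manipulation, and it leaves mouse hippocampal neurons responsive to isoguvacine. Because the animals die young, cultures are made from embryos and compared with wild-type littermates. A negative result does not exclude other isoforms. For the proposed experiment, deletion should replace the 50 µM treatment.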